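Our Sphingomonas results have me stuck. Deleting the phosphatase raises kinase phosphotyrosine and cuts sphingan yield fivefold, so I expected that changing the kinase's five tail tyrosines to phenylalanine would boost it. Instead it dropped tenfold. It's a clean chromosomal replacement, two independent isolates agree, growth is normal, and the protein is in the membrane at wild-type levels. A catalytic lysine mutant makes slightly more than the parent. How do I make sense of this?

The likeliest explanation is that your Y-to-F mutant behaves like the phosphorylated kinase. In related kinases the unphosphorylated tail docks in the neighbouring subunit's active site through a tyrosine hydroxyl, helping to hold the oligomer together. Adding phosphate or removing the hydroxyl can each break that contact, so both could cut yield even with normal protein levels in the membrane. Take the direction from your phosphatase deletion and lysine mutant, which keep their tails intact and agree that phosphorylation restrains production. Whether that contact explains it in Sphingomonas still needs testing.

A second possibility is that production needs a little phosphorylation, or cycling between states, and the lysine mutant retains enough through residual activity or another kinase. Third, the tail mutant may make polymer that your assay misses, because short chains precipitate poorly and cell-bound sphingan spins down with the cells.

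I'd check the last two first, using the strains you have. Run an anti-phosphotyrosine blot on membranes prepared with orthovanadate, with the tail mutant as the negative control and the phosphatase deletion as the positive. Signal in the lysine mutant would keep the cycling model alive, although a blank lane can't exclude a trace. Alongside, compare precipitation of whole broth in two to three volumes of isopropanol with total carbohydrate in washed cells and dialysed supernatant, including a medium blank and ideally a nonproducer. If the missing material turns up, look at attachment and chain length by SEC.

Next, delete the phosphatase in the lysine background, where yield should stay high if the phosphatase acts only by reversing this kinase's activity. Blot it beside the phosphatase deletion, since an active phosphatase can hide residual phosphorylation. Also combine the lysine and five Y-to-F changes. If that strain stays low and the lysine mutant has no detectable phosphotyrosine even without the phosphatase, the tyrosines probably matter structurally. If yield recovers, the defect requires an active or ATP-bound kinase, suggesting that it stalls without a tail to phosphorylate.

Should that leave things unclear, restore tyrosines one or two at a time to map the important ones, and compare oligomers by blue native PAGE or run purified kinase domains on SEC with light scattering. Include phosphatase-treated wild type, since the kinase can purify already phosphorylated. For a yield boost, the lysine mutant is your better starting point.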